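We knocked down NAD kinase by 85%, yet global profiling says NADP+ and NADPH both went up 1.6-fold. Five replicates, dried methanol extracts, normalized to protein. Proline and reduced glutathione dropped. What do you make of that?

I'd doubt the increase, because global profiling can get even the direction of an NADP change wrong. Both forms degrade and interconvert in dried methanol extracts, and knockdown may alter those losses or ion suppression, so five replicates and two agreeing peaks don't exclude bias. Lower proline and glutathione fit NADPH shortage, with proline particularly suggesting a mitochondrial one.

Extract fresh cells in cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid. After three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL, and run targeted LC-MS that day without drying. Calibrate each form separately and check spike recovery in both groups. An enzymatic cycling assay is a good fallback.

Meanwhile, check normalization. If knockdown wells had less protein and most metabolites rose similarly, the denominator is responsible. Have the peaks checked against standards too.

If the rise holds, blot for both NADK and mitochondrial NADK2, since residual enzyme or compensation could sustain the pool, and confirm with a second knockdown reagent.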